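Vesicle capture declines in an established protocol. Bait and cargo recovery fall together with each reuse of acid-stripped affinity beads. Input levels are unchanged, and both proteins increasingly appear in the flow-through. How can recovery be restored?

Switch to fresh beads, because the reused ones are almost certainly losing binding capacity. With input steady and both proteins moving into the flow-through, the vesicles are there but aren't being caught.

To confirm it, split one input between equal amounts of fresh and used beads, then blot matched proportions of flow-through and eluate. Fresh beads should restore your original recovery. The old ones could be failing in three ways:

- Most likely, repeated acid exposure has denatured the antibody or other affinity ligand. This is generally irreversible, so retire that batch.
- Residual bait and membrane may be blocking the sites, since acid removes lipid poorly. Boil a small portion of stripped beads in SDS sample buffer and blot for bait. If it's there, a wash with 0.1 to 0.5% Triton X-100 before stripping may help. Rinse very thoroughly afterwards, because leftover detergent will damage the next vesicles.
- The ligand may be leaching, especially if the antibody is held on protein A or G without crosslinking. Look for antibody chains in the acid eluate, and use covalently coupled beads if you find them.

If you need to reuse the next batch, limit stripping to a minute or two in 0.1 M glycine at about pH 2.5 to 2.8, or follow the supplier's regeneration conditions. Neutralise the beads immediately and store them at 4 °C in PBS with 0.02% azide, without letting them dry or freeze. Log the cycles and retire them before the point at which your existing blots show a decline.

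Should fresh beads also fail, check the binding buffer's pH and try another bead lot. For quantitative comparisons, use fresh beads every time, since falling capacity and carryover can both look like biological differences. Any flow-through kept cold from today's run is worth recapturing on fresh beads, as it should still contain the missing vesicles.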